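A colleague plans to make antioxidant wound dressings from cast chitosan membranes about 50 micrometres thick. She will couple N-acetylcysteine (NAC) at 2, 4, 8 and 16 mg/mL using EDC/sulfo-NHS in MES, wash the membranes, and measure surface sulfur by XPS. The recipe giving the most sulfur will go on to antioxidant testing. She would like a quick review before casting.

Check bath pH and membrane integrity at every concentration before ranking the recipes. A sulfur reading cannot tell her how much dressing remains.

The reason to look comes from ultrathin chitosan on gold, where concentrated NAC thins the film and the samples richest in sulfur are damaged ones. Her membranes have no metal to collect sulfur, and the 4 mg/mL default for those films does not set her limit. However, one possible cause of the thinning is acidification of the bath, which could affect a thick membrane too.

She should measure the pH of each complete mixture at the start and during coupling. Matched pieces should go through buffer alone and EDC/sulfo-NHS alone, since material added by the reagents could offset a loss. After identical washing and drying, she should compare changes in dry mass and thickness, dropping any recipe that loses more than buffer alone does.

Among the remaining membranes, she should advance the one with the strongest thiol signal at 164–165 eV, excluding MES sulfur near 168 eV.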